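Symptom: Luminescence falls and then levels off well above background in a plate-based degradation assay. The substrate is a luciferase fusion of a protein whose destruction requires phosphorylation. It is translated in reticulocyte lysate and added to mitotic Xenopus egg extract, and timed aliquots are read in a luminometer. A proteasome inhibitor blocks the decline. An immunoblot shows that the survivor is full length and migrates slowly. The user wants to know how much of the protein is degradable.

Possible cause: The lysate may have phosphorylated the fusion during translation. Where partial phosphorylation signals destruction and heavy phosphorylation protects, this lets extra molecules escape, so the plateau understates degradability. Support for this is limited to one muscle transcription factor, so run the following check.

Action: Reserve some translation untreated. Incubate a matching portion with agarose-bound alkaline phosphatase for 30 minutes at 37°C, titrated to give the fastest band. Give a third portion plain beads, since warming or adsorption can reduce luciferase signal. Clear all three through desalting spin columns (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5). Avoid soluble phosphatase, which would follow the substrate into the extract.

Mix 2 µL of each with 18 µL of one extract at 25°C, matching substrate and lysate amounts. Read aliquots for an hour, divide by each reaction's starting signal, and blot alongside.

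Interpretation: A delayed slow band and a lower plateau after treatment mean that the original assay was biased. Matching curves mean that treatment is unnecessary.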